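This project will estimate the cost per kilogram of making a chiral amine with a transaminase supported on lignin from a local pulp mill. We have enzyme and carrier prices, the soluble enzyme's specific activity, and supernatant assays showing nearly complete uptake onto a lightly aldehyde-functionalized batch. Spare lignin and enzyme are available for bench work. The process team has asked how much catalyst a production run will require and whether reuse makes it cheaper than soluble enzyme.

Before costing anything, we will prepare lignin with about 1.5 mmol/g aldehyde and measure its activity per gram after enzyme loading and washing. The existing batch and a hydrophilic, polyethyleneimine-coated version will be assayed alongside it at matched loading and contact time.

Sparse groups can lower activity manyfold, probably by leaving hydrophobic lignin free to inactivate the protein. Costing from uptake would therefore flatter the process, while costing only the present batch could wrongly condemn it. The density trend has little evidence behind it, so our own assays will decide.

Carrier quenched with borohydride before loading will measure background adsorption. Strong binding there, combined with high uptake and a low ratio of bound to free specific activity, will favor masking the surface.

For the most active solid, the minimum catalyst mass will be the required production rate divided by activity per gram under process conditions. Catalyst cost per kilogram will be enzyme, carrier and modification costs divided by cumulative product over measured reuse cycles. If soluble enzyme remains cheaper, we will consider another support.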